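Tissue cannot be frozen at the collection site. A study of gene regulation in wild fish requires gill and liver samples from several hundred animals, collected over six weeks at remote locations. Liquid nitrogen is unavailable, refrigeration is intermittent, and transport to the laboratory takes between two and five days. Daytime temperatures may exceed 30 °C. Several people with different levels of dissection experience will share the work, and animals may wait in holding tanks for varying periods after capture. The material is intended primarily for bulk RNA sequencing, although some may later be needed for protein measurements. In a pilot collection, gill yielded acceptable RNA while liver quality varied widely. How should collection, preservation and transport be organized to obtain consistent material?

Use RNAlater or an equivalent, and standardize the time from capture to preservation. The variable liver quality most likely reflects dissection delays or pieces too thick for the preservative to penetrate.

Keep holding short and consistent, ideally under 30 minutes in aerated water at source temperature, because stress changes expression. Kill fish individually and preserve both tissues within five minutes, taking liver first and avoiding the gall bladder. Always sample the same lobe and gill arch. Cut pieces about 3 mm thick and submerge them in prefilled tubes containing ten volumes of preservative, in duplicate.

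Prioritize cooling for the first night, ideally at 4 °C. RNAlater protects for roughly a month at 4 °C and a week at 25 °C, but only a day at 37 °C. Ship at least weekly in a portable refrigerator or insulated boxes with cold packs and temperature loggers. On arrival, drain and store at −80 °C.

Collect separate pieces for protein. RNAlater material generally suits western blotting and mass spectrometry, but activity assays are best done on frozen tissue, which would require bringing a precharged dry shipper.

Train everyone on spare fish, spread dissectors across sites and groups, record all timings, and randomize extraction batches. First, test liver under the worst expected transport conditions. If it fails, try homogenizing it on site in DNA/RNA Shield.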